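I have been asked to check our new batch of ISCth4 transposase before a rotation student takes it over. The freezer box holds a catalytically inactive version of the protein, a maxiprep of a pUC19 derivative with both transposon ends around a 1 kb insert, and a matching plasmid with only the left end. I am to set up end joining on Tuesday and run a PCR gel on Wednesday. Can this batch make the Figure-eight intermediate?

The maxiprep is the thing I must deal with first. It will be mostly supercoiled, and ISCth4 gives no detectable junction on supercoiled donor in vitro, although it joins the ends of the same plasmid once it is linear. Using the DNA as it comes could lead me to discard a good batch.

On Monday I will check that ScaI cuts each plasmid just once, clear of the ends, their flanks and my PCR region. Then I will digest both, confirm cutting on a gel and clean up the DNA.

Each 100 μl reaction gets 500 ng of linear donor, 500 nM protein and 5 mM magnesium acetate, and sits at 37°C for 18 hours. I need three tubes. The test has the new batch with two-end donor, the first control has the new batch with left-end donor, and the second has inactive protein with two-end donor.

Joining is inefficient even after cutting, so I will stop the reactions and put 5 μl of each through 35 PCR cycles, with primers pointing outward through the ends. If they sit 110 and 140 bp from the tips, I want a band of 250 bp plus a short spacer. Other sizes turn up without any joining. I will clone the right band and sequence about 24 colonies, as most could be something else, then compare the spacers with the donor's flanks.

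Is cutting sure to work? No, I can't promise that for my construct. It does make ISCth4 joining detectable, but the evidence covers one donor and one cut site, and these conditions are workable without being shown to be best. If I get nothing, I will use synthetic junctions to test the PCR and the protein's integration activity, keeping the target supercoiled because integration is much faster that way.

I am putting the ScaI digest down for Monday.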